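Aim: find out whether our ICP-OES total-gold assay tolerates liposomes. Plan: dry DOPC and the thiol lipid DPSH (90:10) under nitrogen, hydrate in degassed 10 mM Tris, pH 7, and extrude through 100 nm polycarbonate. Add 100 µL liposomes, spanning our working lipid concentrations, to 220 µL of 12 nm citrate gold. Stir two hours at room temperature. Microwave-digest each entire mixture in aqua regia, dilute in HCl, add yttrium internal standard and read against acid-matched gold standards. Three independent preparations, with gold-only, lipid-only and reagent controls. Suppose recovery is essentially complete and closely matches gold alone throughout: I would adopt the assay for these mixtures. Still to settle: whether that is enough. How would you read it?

Liposomes could interfere by holding gold back from digestion or by changing its signal in the plasma. Assuming a typical citrate sol of roughly 0.25 to 1 mM gold, 220 µL contains about 55 to 220 nmol, or 11 to 43 µg. Diluted to perhaps 10 mL, that gives 1 to 4 mg/L, far above usual detection limits and within the normal linear range.

If the lipid stock is roughly 1 to 10 mM, each mixture contains 10 to 100 nmol of thiol. Only about a tenth of the atoms in a 12 nm particle lie at its surface, so there may well be enough thiol to coat or aggregate the particles. That could bias a subsample or hinder mild dissolution. Here, however, the entire mixture is microwave-digested, and even a millilitre of aqua regia supplies millimoles of oxidant against at most about a micromole of lipid. The thiols should be oxidized with ample acid remaining, and dilution in HCl keeps gold dissolved as its chloride complex.

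The remaining matrix is slight. Less than a milligram of lipid in 10 mL contributes at most tens of milligrams of carbon per litre and a few of phosphorus, while Tris and citrate add similarly modest amounts. These are unlikely to disturb nebulization or emission. Yttrium and acid matching address transport differences, and the lipid-only control would expose spectral background that might disguise a loss. Because recovery is essentially complete as well as equal to gold alone, a substantial loss shared by both is also unlikely.

The stated result would be enough, with high confidence, to show that the assay measures total gold in these mixtures across the tested lipid range. It would not distinguish bound from free gold, but that is outside the aim. Adopt the assay as planned.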